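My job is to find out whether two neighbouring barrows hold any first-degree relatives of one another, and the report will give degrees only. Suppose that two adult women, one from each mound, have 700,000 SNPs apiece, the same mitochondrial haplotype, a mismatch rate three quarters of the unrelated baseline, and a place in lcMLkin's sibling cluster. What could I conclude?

A label drawn from a single genome-wide estimate gives me pause, since an error can carry a pair neatly into the wrong group. lcMLkin can overstate the unshared fraction, k0, even at this coverage, so these apparent sisters could be mother and daughter. To assign generations, I would first need shared segments and mismatch profiles along the chromosomes.

But that confusion only does harm when the answer depends on the type of first-degree relationship, and I am reporting degrees. Sisters qualify, and so do mother and daughter. Both give the overall mismatch rate supposed here. I could conclude that first-degree kinship links the barrows, and I would write exactly that, with no further analysis.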